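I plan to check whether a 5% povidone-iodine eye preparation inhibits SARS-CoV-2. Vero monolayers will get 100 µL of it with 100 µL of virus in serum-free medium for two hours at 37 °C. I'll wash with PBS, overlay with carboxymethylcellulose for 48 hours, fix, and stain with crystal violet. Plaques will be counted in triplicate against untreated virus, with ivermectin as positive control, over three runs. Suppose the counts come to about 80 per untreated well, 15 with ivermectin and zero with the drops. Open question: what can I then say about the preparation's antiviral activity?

I picture a Vero cell as the mixture arrives. It is bathed in 2.5% povidone-iodine, with no serum to consume the iodine. Within minutes, its membranes and proteins are being oxidised, and nearly two hours of exposure remain. The PBS wash comes too late to rescue it.

Could enough cells survive to report infection? Cultured cells are damaged by far lower concentrations and shorter exposures, so I expect essentially none will. Dead cells cannot support plaques, whether or not the virus remains infectious. They may detach, leaving a blank well, or be fixed in place and still take up crystal violet, resembling a protected monolayer. Neither untreated virus nor ivermectin tests for this.

So I can say nothing about antiviral activity from that zero. The preparation probably does inactivate this enveloped virus, but I would get the same count if it didn't. I should mix virus and drops without cells for a defined time, such as 30 seconds to a few minutes, neutralise with sodium thiosulfate, then dilute and titrate. I also need a virus-free viability control and neutralised drops spiked with virus, to show that the cells still form plaques. I can then report a log reduction, bounded by the detection limit.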